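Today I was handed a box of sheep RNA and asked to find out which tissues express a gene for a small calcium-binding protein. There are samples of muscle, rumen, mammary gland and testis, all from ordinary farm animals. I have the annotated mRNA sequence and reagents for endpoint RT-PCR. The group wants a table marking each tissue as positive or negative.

The usual first move would be to design junction-spanning primers, treat with DNase and score every band that has a clean no-RT control. But that only tells me the template was RNA. A retrocopy, a spliced message reinserted into the genome, has the same junctions and could make a tissue look positive when the parent is off. Such a band can persist even in a true knockout, and I have no knockout to warn me.

So I will first search the available sheep assemblies with the mRNA for intronless matches. I will also try intron-spanning primers on genomic DNA, where a cDNA-sized band could expose a copy the assemblies missed.

If copies turn up, I will align them and pick an enzyme that cuts only the parental product, using pure parental amplicon to check complete digestion. A tissue earns a positive mark when it yields the predicted fragments. Uncut material could include heteroduplexes, so I will sequence several clones and match them to loci before calling that tissue negative. I will not infer abundance from these endpoint bands.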